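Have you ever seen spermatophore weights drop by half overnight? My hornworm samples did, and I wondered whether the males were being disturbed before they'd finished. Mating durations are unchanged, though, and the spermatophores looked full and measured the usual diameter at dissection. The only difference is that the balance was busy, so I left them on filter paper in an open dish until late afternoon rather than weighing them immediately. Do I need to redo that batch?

The drop is almost certainly water loss. Spermatophores are largely water, and several hours in open air with filter paper wicking them could easily halve their weight. Normal mating durations and diameters give you no reason to suspect disturbed males.

To confirm it, weigh two or three fresh ones, leave them on the same paper for the same time, and reweigh. Whether you need to redo the batch depends on the measurement:

- For wet mass, repeat it. Drying varies with size and time, so neither a correction factor nor rehydration is reliable.
- For dry mass, you can probably keep it. Dry the samples at 60°C to constant weight, usually 24 to 48 hours, and compare them with others dried the same way. Flag any that leaked into or stuck to the paper.
- Your diameters and mating durations still stand. Total nitrogen should also be usable, but I would not trust enzyme activity, RNA or metabolites.

If their dry mass is also about half the usual value, check for material lost to the paper and test the balance with a reference weight.

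Next time, blot each spermatophore briefly and seal it straight into a small preweighed tube. Keep the tubes cold if the balance is busy, then let them reach room temperature unopened and wipe them dry before weighing.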